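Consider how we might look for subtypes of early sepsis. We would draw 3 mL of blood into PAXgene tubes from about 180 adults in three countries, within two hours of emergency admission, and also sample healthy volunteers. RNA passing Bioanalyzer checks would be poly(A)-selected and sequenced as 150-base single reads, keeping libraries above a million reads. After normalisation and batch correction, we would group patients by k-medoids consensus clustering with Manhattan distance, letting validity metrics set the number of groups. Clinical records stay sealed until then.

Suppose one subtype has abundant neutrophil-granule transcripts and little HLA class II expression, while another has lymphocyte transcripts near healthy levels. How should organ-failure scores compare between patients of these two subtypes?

I start with what these profiles mean in whole blood. Granule genes are transcribed mainly in neutrophil precursors, so abundant transcripts suggest that the marrow is releasing immature cells under stress. Low HLA class II suggests suppressed monocytes and a smaller share of antigen-presenting cells. Both accompany severe sepsis. Near-healthy lymphocyte transcripts suggest that a patient has escaped marked lymphopenia and neutrophil dominance.

Could the groups be products of k-medoids and Manhattan distance? Another method would probably move borderline patients and might change the number of groups, since consensus clustering can divide a continuum quite stably. But to erase a severity difference, it would have to mix patients from opposite ends of one of the strongest expression gradients in septic blood. I think that is unlikely. The choice limits any claim that these are discrete diseases, but should leave this comparison intact.

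I also wonder about depth, because poly(A) selection retains globin mRNA. If globin takes roughly 50 to 80% of reads, a library at the cutoff keeps only 200,000 to 500,000 others. That is thin for rare transcripts, but these signatures combine many well-expressed genes with large shifts, so they should remain measurable.

I therefore expect higher organ-failure scores, such as SOFA, in the subtype with abundant granule transcripts and little HLA class II, and lower scores in the subtype with preserved lymphocyte transcripts. Individual scores will overlap, since infection site, prior illness and time since onset also matter, but the group difference should be apparent when the records are opened.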